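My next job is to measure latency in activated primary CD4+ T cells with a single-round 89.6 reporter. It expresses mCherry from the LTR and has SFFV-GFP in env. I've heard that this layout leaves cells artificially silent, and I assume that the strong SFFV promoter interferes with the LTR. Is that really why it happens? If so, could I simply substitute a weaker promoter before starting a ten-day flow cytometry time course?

I need to separate the effect from my explanation for it. Much of env lies in the intron between the tat/rev coding exons, and a cassette there can deplete both proteins. This 89.6 layout has low tat/rev RNA and leaves most infected, activated primary cells silent for over a week. In CEM-SS cells, too little Tat maintains latency. Low Rev limits output after stimulation, but adding Rev alone doesn't wake the cells.

Why the RNA falls is unsettled. The longer intron may be responsible, or it could be the cassette's promoter activity or sequence. A weaker promoter would therefore be a gamble. Rescue with added Tat wouldn't diagnose the placement either, because Tat also boosts downstream designs.

Labs don't all get the same result, so I'll begin with our own plasmid. I'll transfect it alongside its unmodified parent, extract RNA and digest leftover DNA. Then I'll measure spliced tat and rev by RT-qPCR, both together and individually. Each value gets divided by gag from the same sample, and then by the corresponding ratio for the parent.

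For a large shortfall, the fix is to put the cassette downstream of the second coding exons. With a downstream 89.6 design that also shortens the intron and lacks Nef, I can expect most infected, activated cells to be active, although rev RNA and Vpr stay below parental levels.

I also need a dilution series of every construct in my primary cells, since a heavier inoculum can lower the latent fraction. I'll plot the mCherry-positive share of infected cells against total infection and compare designs where their infection levels match.

I'll leave the promoter alone. If our RNA levels resemble the parent's, the time course goes ahead with the present reporter. If they are far lower, I'll relocate the cassette and repeat the RT-qPCR before using donor cells.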